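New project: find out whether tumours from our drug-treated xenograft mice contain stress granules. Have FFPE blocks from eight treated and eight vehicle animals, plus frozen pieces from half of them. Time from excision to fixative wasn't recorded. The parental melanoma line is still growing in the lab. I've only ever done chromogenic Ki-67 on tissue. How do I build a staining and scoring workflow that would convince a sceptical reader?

I'd use multiplex immunofluorescence on the FFPE blocks, validated first on pellets of your melanoma line. Prepare untreated, arsenite (0.5 mM, 45 minutes) and arsenite plus cycloheximide (50 µg/ml) cells, then fix and embed them like the tumours. Include pellet sections in every run. Adding drug-treated cells shows what granules to expect, and cycloheximide should dissolve them if they're canonical.

Cut 4 µm sections and compare citrate pH 6 with Tris-EDTA pH 9 retrieval for 20 minutes, as for Ki-67. Stain overnight at 4°C for G3BP1 and eIF3b, starting around 1:200, then add fluorescent secondaries and DAPI. Include no-primary controls. Rabbit or goat primaries avoid mouse IgG background, and a human-specific marker excludes stroma. Check pigmentation on H&E, since melanin can obscure signal.

Take confocal stacks at 63x with fixed settings, sampling about ten viable fields per tumour, blinded and away from necrosis. Define positive cells beforehand, for example three or more cytoplasmic double-positive puncta, and score at least 500 per tumour in QuPath or CellProfiler. Report puncta lacking eIF3b separately as "stress-like granules", since G3BP1 and poly(A) RNA also mark other assemblies. Compare percentages with the mouse as the replicate.

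Your weak point is fixation delay, because ischaemia can itself induce granules. Disclose it, check whether the groups were harvested alike, and compare tumour edge with centre. Use the frozen pieces for confirmation, ideally adding oligo(dT) FISH. If the result is borderline, a small cohort fixed immediately would be most persuasive.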